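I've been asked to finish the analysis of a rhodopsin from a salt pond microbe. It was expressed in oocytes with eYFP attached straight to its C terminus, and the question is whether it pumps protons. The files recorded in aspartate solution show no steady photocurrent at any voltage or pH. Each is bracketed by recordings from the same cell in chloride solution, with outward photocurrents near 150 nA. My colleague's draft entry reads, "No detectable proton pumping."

Before I approve a negative, I need to know whether this construct could have given a signal. A fluorescent protein or small epitope directly on the C terminus can abolish a rhodopsin's current, and poor surface delivery can hide activity as well. Had this fusion been silent throughout, I would call it undetermined. I would then test untagged protein and a version with an N-terminal leader and the Kir2.1 trafficking signal ahead of eYFP.

But these very cells give about 150 nA in chloride, both before and after the flat traces. The fusion reaches the membrane and works, and the recovery rules out a dying oocyte. I have no reason to reclone it.

I can read the ion substitution in the ordinary way. An outward proton pump should keep running when aspartate replaces chloride, whereas this current disappears reversibly. That fits inward chloride transport, which also registers as outward current. I'll keep the entry, specify that it refers to chloride-free solution, and add that the protein gives a chloride-dependent photocurrent.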